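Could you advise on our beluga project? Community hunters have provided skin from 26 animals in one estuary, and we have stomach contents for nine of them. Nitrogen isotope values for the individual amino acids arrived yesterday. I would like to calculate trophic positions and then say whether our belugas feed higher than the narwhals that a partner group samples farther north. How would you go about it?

The usual glutamic acid–phenylalanine equation assumes more enrichment than whales show, so it reads low. Try TP = 1 + (Pro − Phe − 3.1)/4.5, but test it before trusting it. Although plausible for Norwegian killer whale skin, it performs inconsistently elsewhere, and thin evidence suggests it overshoots in belugas.

Your nine reference animals should land near one plus their diet-weighted mean prey trophic position. If they are far off, withhold the estimates. Either way, drop the narwhal ranking, because species can swap order. Explore differences among your belugas by clustering multi-amino-acid profiles, without counting on threonine.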